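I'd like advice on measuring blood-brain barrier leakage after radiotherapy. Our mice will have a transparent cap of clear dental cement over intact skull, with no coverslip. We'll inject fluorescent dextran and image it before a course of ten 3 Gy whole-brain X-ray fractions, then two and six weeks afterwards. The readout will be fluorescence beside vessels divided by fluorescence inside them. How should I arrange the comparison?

Most people would divide each mouse's ratio by its baseline and subtract the change in shams. However, a hazier cap would scatter vessel light into neighboring pixels, which looks like leakage. Any haze caused by radiation would survive the subtraction, because sham caps are never irradiated.

Cemented Plexiglas windows can lose optical quality under a course like yours, though this rests on informal observation. The responsible layer hasn't been identified, so cement alone may or may not be affected.

Cap a few age-matched mice and, without tracer, record clarity, reflectance and vessel sharpness using constant lighting and camera settings. Put half through all ten fractions and half through sham sessions with identical anesthesia. Follow the same measures until six weeks after treatment.

Keep your paired design if all caps stay clear, and improve the caps if both groups cloud alike. If irradiated caps cloud more, apply caps after radiotherapy, compare against randomized shams matched for animal and cap age, and verify equal clarity before interpreting the ratio as leakage.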